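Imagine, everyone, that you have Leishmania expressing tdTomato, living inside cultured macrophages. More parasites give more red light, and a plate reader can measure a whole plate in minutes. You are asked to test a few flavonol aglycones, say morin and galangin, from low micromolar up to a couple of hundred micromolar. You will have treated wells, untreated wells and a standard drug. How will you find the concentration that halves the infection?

You will find it at the microscope. These compounds, and fisetin too, lift the plate reader's background at tens of micromolar. Parasite numbers go down, the reading fails to follow, and you get no IC50. Why should that happen with a red reporter? Perhaps their own green fluorescence leaks into the red channel, but nobody has established the cause.

You will want to wash the plate or subtract a blank. The evidence is sparse, but it says that neither gets rid of the background. And take no comfort from a lovely curve for your standard drug, or from free promastigotes. Galangin gives a fluorescence IC50 against promastigotes and still defeats the intracellular assay.

So grow your macrophages on chamber slides, infect them, and add the dose series, leaving some infected cultures untreated. Forty-eight hours works. Stain with Diff-Quik, then count the amastigotes in 200 to 500 macrophages from each culture. Multiply the percentage of cells infected by the number of amastigotes per infected cell, and you have the infection index. Divide treated index by control index, subtract that from one, and multiply by a hundred. That is percent inhibition, and you fit it by nonlinear regression. If you never get to half, say that the IC50 exceeds your top dose.

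Next, ask how the host fared over the same exposure, and report CC50 divided by IC50. Galangin hurts macrophages close to its IC50.

Can you still use the reader? Yes, at doses you have cleared. We know this effect from L. amazonensis in RAW 264.7 cells with one filter set, so locate its onset in your own system. Give uninfected macrophages compound or vehicle, and handle them just like infected ones. Throw out doses where the extra light is appreciable beside the parasite signal. If what remains gives no IC50, quote only percent inhibition from it, and take your potency from the slides.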